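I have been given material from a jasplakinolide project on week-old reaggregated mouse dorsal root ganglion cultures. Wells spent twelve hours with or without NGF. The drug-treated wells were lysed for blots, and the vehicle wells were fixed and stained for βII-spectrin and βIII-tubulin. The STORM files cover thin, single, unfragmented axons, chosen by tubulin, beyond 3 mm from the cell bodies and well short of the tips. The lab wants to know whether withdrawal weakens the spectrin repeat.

Can a periodicity score answer this alone? It would mislead me if the treatment also removed spectrin from parts of the axon. That happens with 10 µM jasplakinolide, which keeps most regions ordered while leaving some stretches bare, so coverage then needs its own measurement. But all the drug-treated wells went to blots. Every axon in my files received vehicle, and twelve hours without NGF disorders spectrin while leaving its intensity and coverage unchanged. These axons have not reached fragmentation either.

The sampling is also suitable. Proximal axons can look poorly periodic even when healthy, and these images are all distal.

I will run the usual analysis. I will bin localizations along each axon at 10 nm, autocorrelate adjacent 1,900 nm segments, and average the curves for that axon. Its amplitude is the peak near 190 nm minus the trough near 95 nm. Then I will compare the groups with and without NGF. If amplitude falls after withdrawal, I can report that as a loss of spectrin order.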